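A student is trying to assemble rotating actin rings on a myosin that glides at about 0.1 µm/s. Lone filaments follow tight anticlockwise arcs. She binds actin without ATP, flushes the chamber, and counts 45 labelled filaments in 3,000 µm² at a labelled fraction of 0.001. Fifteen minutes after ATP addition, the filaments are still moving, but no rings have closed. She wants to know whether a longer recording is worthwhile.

Filaments must travel to turn and meet, so ring assembly depends on gliding speed. At speed v, a filament covers vt in time t. With curvature κ in degrees/µm, it turns through κvt degrees. One circuit therefore takes 360/(κv), and its diameter is 360/(πκ), or about 115/κ µm. At fixed density and filament length, encounters also become rarer as v falls. Slower motors should consequently need longer.

Waiting is a poor remedy on crowded surfaces, where several tens of filaments per µm² appear to stabilise streams left by perfusion. To check, note that density ρ, area A and labelled fraction f give a visible count N = ρAf. Hence ρ = 45/(3,000 × 0.001) = 15 filaments/µm². Her loading is already moderate, and unbound actin has been removed.

She should simply record longer, allowing 60–90 minutes and spacing exposures to limit bleaching. That timing is a rough guide, since one circuit does not make a mature ring. She can confirm maturity by checking that rings persist in place and rotate anticlockwise.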